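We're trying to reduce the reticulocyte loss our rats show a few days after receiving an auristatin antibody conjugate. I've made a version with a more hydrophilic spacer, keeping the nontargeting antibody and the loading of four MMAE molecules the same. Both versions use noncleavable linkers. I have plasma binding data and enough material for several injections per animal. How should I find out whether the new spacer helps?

Most people would start with one dose and first-week blood counts, and that is right here. Four weekly doses with readings on days 22 to 29 become necessary when testing cleavage by neutrophil proteases, whose damage seems to accumulate. Both your linkers are noncleavable, and hydrophobicity effects appear early.

Give vehicle or either conjugate once intravenously, at the dose that already lowers reticulocytes. Count reticulocytes and neutrophils on days 5 and 8, and compare the conjugates directly. A smaller drop with the new spacer supports better acute tolerability.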